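Hot alkali pulls DNA strands apart, and the enzyme used to prepare many sequencing libraries needs them paired. Yet certain alkaline extracts of bacterial cultures, once precipitated and cleaned, sequence about as well as conventional ones. Enough usable DNA survives or re-forms, though nobody knows how. In general, knowing that a step does damage does not tell us whether enough remains to measure.

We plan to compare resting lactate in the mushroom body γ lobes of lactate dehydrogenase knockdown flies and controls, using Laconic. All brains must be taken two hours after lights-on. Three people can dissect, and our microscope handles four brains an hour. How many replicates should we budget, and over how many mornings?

Dividing brains by microscope speed assumes that a destructive step is forbidden, although detection often survives one. Fixative takes the place of alkali, and the sensor that of DNA. Excluding fixation would needlessly limit each morning to a handful of brains, since resting genotype differences persist through it, possibly as a preserved sensor conformation.

Let the dissectors set the pace. Dissect both genotypes in PBS, fix promptly for 40 minutes in ice-cold 4% paraformaldehyde, and image that day. Fixation may shrink the response, so do not borrow replicate numbers from live work. First process brains bathed in 40 mM lactate or PBS alone, and use the fall in YFP/CFP and the scatter to judge sample size, allowing for a smaller genetic effect. Count each brain once, and expect a higher ratio in the knockdown.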